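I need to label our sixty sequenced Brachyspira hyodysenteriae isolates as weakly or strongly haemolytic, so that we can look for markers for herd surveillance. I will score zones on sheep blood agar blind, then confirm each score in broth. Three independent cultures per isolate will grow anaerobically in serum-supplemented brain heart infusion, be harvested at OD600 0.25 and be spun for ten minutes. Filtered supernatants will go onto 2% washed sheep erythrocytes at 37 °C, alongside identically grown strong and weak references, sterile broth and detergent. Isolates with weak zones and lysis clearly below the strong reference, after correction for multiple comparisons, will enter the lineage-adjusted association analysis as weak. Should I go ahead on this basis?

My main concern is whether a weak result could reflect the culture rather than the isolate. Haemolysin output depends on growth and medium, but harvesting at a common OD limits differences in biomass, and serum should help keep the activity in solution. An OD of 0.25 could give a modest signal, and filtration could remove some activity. The references would expose a general loss of signal, including loss on the filter. What could go wrong in one isolate while leaving those controls untouched? Its activity might simply develop later in growth. I might expect the plate to catch that, and only experimental evidence, so far limited, suggests otherwise: an isolate can give a weak zone and weak early lysis, then equal strong strains in a denser culture. How often this happens is not established, but such an isolate could carry strong-type variants into my weak group and dilute a real association.

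Before fixing the labels, I'll assay all weak candidates at both OD600 0.25 and roughly 0.55, comparing them with matched references separately at each density. The weak label will require clearly lower lysis both times, and anything tested only early will stay unresolved. Isolates that catch up will count as strong but be flagged, and I'll repeat the lineage-adjusted analysis without them to see whether the markers hold.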